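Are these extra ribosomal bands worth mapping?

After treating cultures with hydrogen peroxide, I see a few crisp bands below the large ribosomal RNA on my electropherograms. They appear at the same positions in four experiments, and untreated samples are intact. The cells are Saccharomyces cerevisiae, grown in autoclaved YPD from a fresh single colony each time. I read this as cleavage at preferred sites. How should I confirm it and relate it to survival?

Your reading is a sound working hypothesis. Crisp rRNA bands can mislead in drug-treated or stressed mammalian cultures, where Mycoplasma infection can replace the usual diffuse degradation with a tidy pattern. There, a PCR test comes before interpretation. You are growing colony-purified yeast in YPD, which does not sustain that infection, so go ahead with ordinary cleavage mapping.

1. Run a peroxide concentration series and a time course, preparing untreated RNA in parallel. Fragments that accumulate with exposure while controls stay whole argue against extraction damage. Early samples help distinguish the first cuts from later breakdown.

2. Quantify the damage by dividing all abnormal signal area by the combined 25S and 18S areas. Keep the integration limits constant, count any smear as well as the bands, and express each value relative to its matched control.

3. Pick exposures that leave enough RNA for a dependable trace, above roughly 5 ng/µL. List any samples that were too far gone to measure, because leaving them out makes the treatment look milder.

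4. Identify the parent molecule by northern blotting. This matters most for your question, since size alone cannot tell you where a fragment came from. Begin with probes at both ends of 25S, and add internal or 18S probes for unexplained bands. Two pieces carrying opposite ends, with lengths adding up to the parent, suggest a single cut.

5. Locate the new ends by primer extension next to a sequencing ladder. Run untreated RNA too, since structure and modified bases can stop reverse transcriptase without any break.

6. Measure survival at the same exposures by washing out the peroxide and plating for colonies, comparing with pretreatment counts. RNA appearance alone cannot establish whether cells are alive.

Reproducible ends that depend on treatment would support site-specific cleavage. Deciding whether an enzyme or direct oxidative chemistry makes them will take separate experiments.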